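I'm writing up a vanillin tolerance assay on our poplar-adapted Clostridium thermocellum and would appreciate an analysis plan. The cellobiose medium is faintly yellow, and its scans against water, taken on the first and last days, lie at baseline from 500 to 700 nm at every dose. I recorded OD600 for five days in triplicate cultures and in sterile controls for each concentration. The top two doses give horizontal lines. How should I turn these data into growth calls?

Subtract each dose's sterile control from its cultures, and call growth wherever the rise from time zero exceeds the noise among triplicates.

You would need individual supernatant blanks or a biomass assay if the cells could remove background absorbance at your measuring wavelength, as they can in brown poplar hydrolysate, where fading may offset growth. Your scans show no such absorbance at 600 nm, so even losing all the yellow would leave these readings unchanged. Take the horizontal lines at face value, and write that growth was undetectable at those doses over five days.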